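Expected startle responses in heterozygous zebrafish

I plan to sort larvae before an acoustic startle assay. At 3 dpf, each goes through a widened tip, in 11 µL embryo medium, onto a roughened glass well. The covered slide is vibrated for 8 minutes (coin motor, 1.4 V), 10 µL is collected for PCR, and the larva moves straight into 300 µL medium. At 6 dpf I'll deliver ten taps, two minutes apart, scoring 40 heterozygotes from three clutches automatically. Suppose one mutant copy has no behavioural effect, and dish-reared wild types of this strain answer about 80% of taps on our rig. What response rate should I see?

Let's write down what separates our larvae from the ones that gave 80%. Genotype does nothing by assumption, but ours have been vibrated on rough glass and then housed singly. The dish-reared reference had neither treatment, so any lasting effect wouldn't cancel.

Could we have damaged the sensors? Tap responses depend mainly on inner-ear hair cells, with some lateral-line input. Eight minutes of mild shaking rubs off a few surface cells, but the ear is enclosed, and superficial neuromast hair cells regenerate in roughly two days. We would need substantial injury persisting for three days, which is unlikely in larvae that look and swim normally.

What about three days in 300 µL? At this age larvae still live largely on yolk and are routinely kept in such volumes. With evaporation controlled and swim bladders inflated, we'd expect any housing effect to be small beside clutch differences. Our two-minute spacing also leaves little room for habituation.

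So we should see about 80%, or eight responses per larva and roughly 320 of 400 taps, give or take several percentage points. Wild-type siblings from the same sort should score about the same.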